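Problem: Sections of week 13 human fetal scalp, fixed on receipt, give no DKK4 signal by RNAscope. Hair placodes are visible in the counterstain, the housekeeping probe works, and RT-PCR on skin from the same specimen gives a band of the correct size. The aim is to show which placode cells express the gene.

The blank is probably real. Unlike mouse placodes, native human placodes have essentially undetectable DKK4, and PCR amplifies transcripts too scarce to see in sections. Locate placodes with EDAR on adjacent sections. Then test your probe on human skin cultured for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, beside a vehicle control, which should stain weakly. If stimulated skin stains clearly while native EDAR-positive placodes stay blank, report DKK4 as below detection. If both are blank, troubleshoot the probe and stimulation. Published evidence is limited, so keep these controls.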